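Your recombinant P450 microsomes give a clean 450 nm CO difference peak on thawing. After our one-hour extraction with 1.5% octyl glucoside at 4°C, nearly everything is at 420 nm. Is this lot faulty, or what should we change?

The lot is very likely sound, since the 450 nm peak on thawing shows intact enzyme. Octyl glucoside is probably converting it to inactive P420, so start with a fresh aliquot and make these changes:

1. Replace the detergent with 0.5 to 1% CHAPS or about 0.5% sodium cholate, at 2 to 5 mg/mL protein. Both are usually better tolerated.
2. Extract in 100 mM potassium phosphate, pH 7.4, with 20% glycerol, 0.1 mM EDTA and 0.1 mM DTT. Glycerol is particularly protective.
3. Add a known substrate before the detergent if your application allows. Avoid azole inhibitors, which interfere with CO binding.
4. Shorten the extraction to 30 minutes, then spin at 100,000 g for an hour.

Test this on a small scale beside a detergent-free control, measuring both supernatant and pellet, and choose the lowest detergent concentration that recovers enough P450. Use a little fresh dithionite and scan promptly, since prolonged exposure can itself generate P420.

If you only need catalytic activity, use the microsomes intact, as extraction disrupts coupling to the reductase. If the detergent-free control also converts in fresh buffer, send us the spectra and lot number.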